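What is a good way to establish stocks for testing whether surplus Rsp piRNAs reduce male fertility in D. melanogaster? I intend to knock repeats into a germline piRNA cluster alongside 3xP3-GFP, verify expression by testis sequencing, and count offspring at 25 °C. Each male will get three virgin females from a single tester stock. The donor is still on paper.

Best answer: Female variation is what people usually fret about, but several mates from one stock should handle it.

The subtler issue is that your selection cassette shares a locus with the thing being tested. Strong promoters may change how heterochromatic transcripts are handled, so that abundance stops indicating activity. Evidence is limited to one construct, with no established mechanism, but your GFP cassette could leave fertility normal and make potent RNAs look harmless.

Sequencing can show overexpression while a marker masks the phenotype, so remove it before believing a null. Flank the cassette with loxP, excise it with Cre, cross Cre away, and check by PCR for marker loss and repeat retention. Test these males beside marked and parental ones in a matched background, sequencing all three.

Also seek agreement by boosting native Rsp output. Kipferl loss qualifies only if replicated libraries show more Rsp small RNAs in testes of your assayed genotype.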